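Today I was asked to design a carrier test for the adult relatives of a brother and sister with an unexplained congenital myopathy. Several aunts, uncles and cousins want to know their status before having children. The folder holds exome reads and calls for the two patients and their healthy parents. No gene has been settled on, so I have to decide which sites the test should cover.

My test is useless unless I pick the right two alleles. Demanding a call in each parent could erase the gene through one genotyping error. I'll therefore search every gene for two or more rare heterozygous coding or splice-region variants common to both patients, bringing in the parents only afterward for phase and priority.

If a shared variant seems to come from nobody, I'll look at the parents' alignments before dropping it. Callers overlook carriers, particularly next to repeats. I'll design the relatives' assay once Sanger sequencing establishes which side carries which allele.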